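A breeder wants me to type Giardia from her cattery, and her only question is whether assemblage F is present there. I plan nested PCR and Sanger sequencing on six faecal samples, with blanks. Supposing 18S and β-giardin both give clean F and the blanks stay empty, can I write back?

Agreement between these two loci misleads when it is used to rule out zoonotic carriage, since a cat typed as F at both can still show B at glutamate dehydrogenase. But she is asking only whether F is there. Finding B as well would not undo either F sequence, so a third locus could not change my answer. I just need my 18S fragment to span the 5′ positions that identify F. Given those results, I'll stop at two loci and tell her that F is present.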